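A measurement that responds to several things exaggerates whichever one it is named after, unless the blank reproduces all the others.

The blood protein ANGPTL3 inhibits a fat-processing enzyme when three of its chains assemble. Ordinary antibody assays also detect single chains, which appear to be inactive and to predominate in serum. The active pool is overstated, although a mostly assembled standard behaves perfectly.

Likewise, nitrite production is used to follow benzene breakdown in dilute microbial cultures. Early on, other microbes make nitrite, probably by feeding on vitamins in the medium, so benzene seems to be disappearing while still untouched. Both readings include a contributor that nobody intended to count.

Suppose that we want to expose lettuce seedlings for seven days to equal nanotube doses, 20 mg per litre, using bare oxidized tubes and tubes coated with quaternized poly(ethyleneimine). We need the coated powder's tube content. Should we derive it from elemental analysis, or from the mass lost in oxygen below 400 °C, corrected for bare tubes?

Mass loss is as undiscriminating as the antibody signal or the nitrite. Polymer is the intended contributor, and tube carbon is the unintended one. Because tubes are obtained by difference, their share would read low. We would add too much powder, and might blame the coating for an overdose.

Use elemental analysis. Coated tubes probably burn with the polymer at temperatures that bare ones withstand, so the thermal method can give two to three times the true polymer content.

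1. Wash away free polymer and nitrogen-containing solvents, and dry thoroughly.
2. Measure nitrogen in replicate in coated tubes, starting tubes and the exact polymer used.
3. Calculate the polymer fraction, p = (N_coated − N_tubes)/(N_polymer − N_tubes).
4. Weigh out 20/(1 − p) mg of coated powder per litre, which is 25 mg if p is 0.20.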